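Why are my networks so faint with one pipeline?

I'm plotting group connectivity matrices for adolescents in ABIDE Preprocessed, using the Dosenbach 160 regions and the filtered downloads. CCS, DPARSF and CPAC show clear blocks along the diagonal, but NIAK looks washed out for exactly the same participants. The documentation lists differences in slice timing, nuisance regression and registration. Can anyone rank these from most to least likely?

There is an undocumented difference to deal with before any ranking. In that release, NIAK's "filtered" series are the same as its unfiltered series, whereas your other three were band-passed. This doesn't mean NIAK always skips filtering, so test the files you have.

Load both variants and evaluate `np.max(np.abs(filt - nofilt))` per subject and pipeline. Zero means they're copies. Run `scipy.signal.welch` along time with `fs=1/TR` for each site. Filtered data should fall away sharply past 0.1 Hz. Ignore the bottom end, since detrending lowers that too.

Now redraw everything from unfiltered data, and compare each subject's network gaps in Fisher z, arctanh(r), with the original gaps. That change is your estimate of the filter's share, and you should report it first.

Your blocks will probably stay faint, because omitting the filter only blurs networks slightly. Calculate mean within-network minus mean between-network correlation, and check ROI order and alignment if it's around zero. Your three suspects remain guesses about the leftover gap until you change them one at a time.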